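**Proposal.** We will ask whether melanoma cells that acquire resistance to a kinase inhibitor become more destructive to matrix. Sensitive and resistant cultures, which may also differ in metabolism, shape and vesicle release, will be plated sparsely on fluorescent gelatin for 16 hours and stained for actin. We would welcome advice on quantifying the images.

**Review.** The mention of vesicle release matters, because it means that the signal may be produced in two places by different routes. If these are added together, the less responsive one pulls the apparent change toward nothing. Microbiologists meet this when they dissolve all the biofilm stain in a well, and a thick ring at the surface conceals growth on the bottom.

Your ring could be the degradation directly under cells. Should resistance mainly affect released protease, a pooled score would understate it and an under-cell score could miss it. You might wrongly report that resistance makes little difference.

Spots away from cells can change much more than those beneath, probably through vesicle-borne protease, though whether they do in resistant cells needs testing. Please classify spots blind as inside or outside a filled actin mask. Report the percentage of degrading cells, inside spots per degrading cell, and outside spots per cell-free area, with an unseeded coverslip as the blank. Match density across at least three experiments. Add live tracking to see whether resistant cells merely cover more ground, and do it on the same gelatin, since speed differences on fibronectin may not carry over.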